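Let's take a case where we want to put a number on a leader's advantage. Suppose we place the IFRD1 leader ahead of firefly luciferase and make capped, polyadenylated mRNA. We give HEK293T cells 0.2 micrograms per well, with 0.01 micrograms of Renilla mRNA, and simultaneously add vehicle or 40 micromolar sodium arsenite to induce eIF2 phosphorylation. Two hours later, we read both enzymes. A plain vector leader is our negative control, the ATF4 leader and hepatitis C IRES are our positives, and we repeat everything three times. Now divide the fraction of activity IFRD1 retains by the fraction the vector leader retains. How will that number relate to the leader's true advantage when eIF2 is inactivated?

We notice that arsenite does more than induce eIF2 phosphorylation, since it also reacts with protein thiols and activates stress kinases. To distort our number, however, those effects would have to treat the two leaders differently. Both reporters have the same cap, tail and enzyme, so general effects on delivery, elongation or luciferase activity largely divide out. At 40 micromolar for two hours, the dominant effect on initiation is eIF2 phosphorylation through HRI, leaving little room for a large leader-specific side effect. We also have a check in the ATF4 leader and hepatitis C IRES, which resist eIF2 inhibition by different mechanisms and should both outperform the vector.

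We can therefore take the number as a fair estimate of the leader's advantage at the degree of eIF2 inactivation this dose produces. If, for illustration, IFRD1 retains 80% of its activity and the vector retains 20%, we have a fourfold advantage. That means its translation is preserved four times as well, even though its own output has fallen slightly.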